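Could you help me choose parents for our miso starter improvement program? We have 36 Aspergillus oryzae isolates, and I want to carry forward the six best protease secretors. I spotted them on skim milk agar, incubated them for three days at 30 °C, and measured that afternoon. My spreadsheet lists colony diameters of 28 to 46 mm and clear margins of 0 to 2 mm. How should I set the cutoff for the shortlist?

Each margin is the gap between two advancing fronts: the edge of protein digestion and the edge of the mycelium. A. oryzae can cover agar as quickly as it clears it, so your zeros may include excellent secretors. A cutoff now could simply select slow growers, and an earlier reading may catch too little enzyme.

Repeat the screen before choosing:

1. Spot about 1,000 conidia on replicate plates of equal depth, using one nitrate-free recipe.
2. Grow for three days at 30 °C, then mark and photograph the edges.
3. Hold for seven days at 4 °C, protected from drying. This is the essential change, because growth stops while secreted enzyme keeps diffusing and digesting.
4. Record colony diameter C, clearing diameter H, and halo width, (H − C)/2.

Pilot a few isolates first. Colonies should stay at their marks, a known producer should clear beyond its edge, and blank agar should remain opaque.

This screen's ability to separate close performers is untested, so shortlist generously. Choose the final six after supernatant assays at your process pH and temperature, and check them in koji, where rankings can change.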